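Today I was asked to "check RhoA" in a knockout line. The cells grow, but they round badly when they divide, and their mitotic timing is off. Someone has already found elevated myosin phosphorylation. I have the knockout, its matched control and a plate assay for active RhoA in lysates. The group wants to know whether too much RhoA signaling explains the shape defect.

My first question is when the excess would occur. A division defect points to a short part of the cycle, and losing Rac1, for instance, can elevate RhoA in G2 while a growing culture reads normal. A k-fold rise in a fraction f of cells appears as roughly 1 + f(k − 1). If a fifth of my cells doubled their activity, I would see 1.2-fold and might call it noise. So the sample I most need is a G2 population. Serum starvation would deplete exactly those cells.

I will seed both lines to finish subconfluent at similar density, with serum unchanged. Each gets three conditions that end together. One stays asynchronous with vehicle. One gets 2 mM thymidine for 16–18 hours, an 8–9 hour release and a second block, giving G1/S. One gets the Cdk1 inhibitor RO-3306 at about 9 µM for 16–20 hours, giving G2. Beforehand, I will use DNA content to find the shortest exposures that enrich both lines comparably without killing them.

I must lyse as the block ends. A mutant can enter mitosis well ahead of its control after washout, leaving me comparing different phases. Nocodazole will not do, since it holds cells in mitosis, where the knockout may die.

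After rapid lysis on ice, I will equalize protein and compare genotypes within each condition over at least three independent experiments. Matched blots will cover cyclin E for G1/S, cyclin B1 for G2, phospho-histone H3 for mitotic contamination and cleaved caspase 3 for death. I also need total RhoA and phosphorylated over total myosin light chain.

If activity is raised, I will try rescuing rounding with Y-27632 or 5 µM blebbistatin, and test GEF-H1 knockdown. Arrest can itself change signaling, so rescue must also hold in unsynchronized dividing cells. Support for G2 comes from one model, so I will read my other fractions just as carefully.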